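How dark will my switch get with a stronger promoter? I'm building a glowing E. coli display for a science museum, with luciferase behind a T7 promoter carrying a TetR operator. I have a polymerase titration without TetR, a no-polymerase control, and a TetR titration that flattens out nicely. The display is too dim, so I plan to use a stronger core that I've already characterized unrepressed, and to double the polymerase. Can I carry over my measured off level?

Best answer: No, expect it to rise. These promoters keep a leak that extra repressor cannot remove, proportional to drive x = T/K_A, where T is polymerase level and K_A is the core's activation constant. Fit

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

Your polymerase titration gives background β, maximum α, K_A and a freely fitted m. Titrating repressor R gives K_R, n and δ = (floor − β)/x. Keep those three for the same operator arrangement and recalculate x. A core with fivefold lower K_A, plus doubled polymerase, leaks about ten times more above background.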